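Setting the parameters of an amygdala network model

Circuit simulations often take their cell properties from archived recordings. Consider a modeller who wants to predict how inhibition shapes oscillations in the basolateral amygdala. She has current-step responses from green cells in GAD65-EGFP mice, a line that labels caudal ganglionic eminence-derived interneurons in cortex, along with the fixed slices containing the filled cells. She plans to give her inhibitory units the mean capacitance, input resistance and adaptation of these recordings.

Those means would make the inhibitory units partly resemble principal neurons, which apparently account for about a third of this line's green cells in that nucleus. Because the estimate is tentative, she should first measure the CaMKII-positive fraction in sections from several animals. She should then classify every fill. Dense spines, pyramidal-like dendrites and CaMKII indicate principal neurons, while sparse spines and VGAT-positive boutons indicate interneurons. Firing pattern cannot decide the matter. She should fit confirmed interneurons only, then rerun the simulation with unresolved cells added to test its predictions.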